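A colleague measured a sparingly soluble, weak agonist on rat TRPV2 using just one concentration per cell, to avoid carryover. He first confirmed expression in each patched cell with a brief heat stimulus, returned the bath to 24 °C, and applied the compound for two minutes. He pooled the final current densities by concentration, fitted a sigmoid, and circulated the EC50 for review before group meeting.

The weak point is the return to 24 °C. His expression check probably sensitized the channels, but large responses can still be far from steady state after two minutes. Using separate cells does not remove that error. He should examine the end of each trace, and if it is still rising, repeat the work warm.

Each cell, on its own coverslip in calcium-free solution, should receive one agonist-free ramp to about 60 °C at 5 °C/s. The bath should then remain at a subthreshold 42 °C while he records a baseline and applies the assigned concentration until the current is level. Identically heated vehicle and untransfected cells will expose drift and leak.

He can then pool baseline-subtracted densities at one voltage and fit I = Imax/[1 + (EC50/c)^h], in which c is concentration and h is steepness. This yields an apparent EC50 for primed channels at 42 °C, provided the upper concentrations approach a maximum. That temperature is not an established optimum, so a pilot should confirm that his compound settles there.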